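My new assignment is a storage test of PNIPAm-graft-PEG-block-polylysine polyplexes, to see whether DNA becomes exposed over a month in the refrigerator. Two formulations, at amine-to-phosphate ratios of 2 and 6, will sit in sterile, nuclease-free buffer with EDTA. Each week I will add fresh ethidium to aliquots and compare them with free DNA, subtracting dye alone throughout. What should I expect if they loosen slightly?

DNA digestion is the obvious fear in storage, but clean buffer with EDTA makes it unlikely. I am more interested in the packaging agent meeting the indicator at every reading. When something alters how a signal is generated, the output moves even if the underlying process does not. In cell imaging, a blue stimulus can mimic signalling just by dimming part of a luciferase's emission, possibly through its substrate.

My copolymer can act directly on the light source too, quenching ethidium by about 25% without DNA. I should therefore expect low or even negative values, and slightly opened particles could look fully closed. If dye alone were 100 units and free DNA 500, a true background of 75 would let roughly 6% accessibility read as zero.

I will store DNA-free polymer at both concentrations beside the formulations, and add dye to these on the same schedule. Each week's percentage will be 100 × (polyplex − matching stored polymer blank)/(free DNA − dye alone).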